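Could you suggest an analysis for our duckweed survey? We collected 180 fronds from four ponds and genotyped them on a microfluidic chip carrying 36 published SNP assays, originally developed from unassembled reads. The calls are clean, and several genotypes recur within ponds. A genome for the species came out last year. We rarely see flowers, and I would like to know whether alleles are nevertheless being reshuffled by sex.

First find out how many separate loci your chip measures. Assays developed from loose reads can target the same short stretch of DNA. Published microsatellites have the same weakness: in the fungus *Lecanosticta acicola*, two overlaps reduce ten markers to at most eight loci.

The usual test, based on the standardized index of association (r̄d), shuffles every column separately. Neighboring SNPs travel together even under random mating, so they can make a sexual population look clonal. Removing repeated genotypes does not cure this.

1. Align each assay's flanking sequence to the genome, and group overlapping or adjacent targets. Separate contigs do not guarantee independence.
2. Retain one SNP per group, judging by call reliability, completeness and then diversity.
3. Redefine genotypes from those SNPs, and confirm that the genotype accumulation curve flattens.
4. Clone-correct by keeping each genotype once per pond.
5. Run poppr's `ia` with 999 permutations for each pond, before and after correction. Base your conclusion on the corrected data.
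6. Repeat with other representatives of each group, which should agree.

If association persists, consider mixed lineages before attributing it to budding.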